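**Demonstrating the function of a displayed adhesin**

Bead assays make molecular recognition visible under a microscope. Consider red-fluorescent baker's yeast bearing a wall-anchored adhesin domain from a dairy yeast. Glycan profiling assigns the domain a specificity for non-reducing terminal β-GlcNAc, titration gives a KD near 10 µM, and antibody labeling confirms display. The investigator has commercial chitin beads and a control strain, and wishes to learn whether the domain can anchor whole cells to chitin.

An end-binding adhesin calls for beads that have first been partially digested with chitinase. Although chitin is made of GlcNAc, nearly all its residues are internal, and the rare termini may be inaccessible. Merely washed beads can therefore deny a functional cell the multiple contacts it needs. Cleavage within chains supplies new termini.

Retain some beads untreated, and expose the others to mixed endo- and exochitinases. A tentative range is 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash away the soluble products, which compete for the adhesin. Mix each strain with each preparation at a cell-to-bead ratio of 3:1, wash twice, and determine attached/(attached + free) over about ten fields. Use the gentlest digestion that distinguishes the strains and preserves the beads. Expect substantial coating only when display and digestion are combined.

Experience is confined to one lectin and bead type, and the explanation is inferred, so always include the untreated comparison. Domains that bind along chains should need no digestion.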